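In at least one chronic Toxoplasma infection in mice, the T cell receptor reporter Nur77-GFP does not reveal antigen recognition by culture-expanded CD8 T cells seven days after transfer. Donor cells in lymph nodes show similar GFP whether the parasite expresses their antigen or is the parental strain lacking it. Yet about half of those cells have fully diluted a division dye with antigen, against about a tenth without. Most of that dilution depends on antigen somewhere in the host, while the reason for the equal GFP is unknown. Reading equal GFP as no recognition would miss this four- to sixfold difference.

Using inguinal nodes, which do not drain the brain, as the negative control would also hide the response. Full dilution is about as common there as in the brain-draining deep cervical nodes. Inguinal nodes carry parasite DNA during the acute, body-wide phase, but little remains in chronic infection. Leftover antigen is one unproven explanation for the dilution there. Alternatively, the cells could meet antigen elsewhere and recirculate.

1. Set up time-matched mice infected with the antigen-expressing strain or its parental strain.
2. Label expanded, congenically marked cells and transfer them. A workable recipe is 10 μM CellTrace Violet for 20 minutes at 37 °C, then 4 to 5 million cells per mouse intravenously, 5–6 weeks after infection.
3. At day seven, let the fully diluted fraction decide the result. Compare each node type with the same node type from parental-infected mice. Dilution does not tell you where or when the cells divided.
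4. Rely on dye by default. If you also want to use GFP, first read both signals in a few mice from each infection at your planned harvest time. Include donor cells stimulated with antigen in culture to confirm that the reporter responds. If GFP separates the infections, you can use it at that time point. If it does not, leave it out of the decision and judge recognition by dye at day seven.

The mismatch between GFP and dye holds in both node types. The similarity between nodes does not always extend to the host's own T cells. In at least one chronic Toxoplasma infection, a larger fraction of these proliferates in deep cervical nodes, although many proliferate in inguinal nodes too. With naive donors, earlier harvests, CD4 cells or other infections, run the check before trusting GFP. If dilution clearly exceeds the parental control, conclude that the cells recognised antigen somewhere in the host, even when GFP is equal.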